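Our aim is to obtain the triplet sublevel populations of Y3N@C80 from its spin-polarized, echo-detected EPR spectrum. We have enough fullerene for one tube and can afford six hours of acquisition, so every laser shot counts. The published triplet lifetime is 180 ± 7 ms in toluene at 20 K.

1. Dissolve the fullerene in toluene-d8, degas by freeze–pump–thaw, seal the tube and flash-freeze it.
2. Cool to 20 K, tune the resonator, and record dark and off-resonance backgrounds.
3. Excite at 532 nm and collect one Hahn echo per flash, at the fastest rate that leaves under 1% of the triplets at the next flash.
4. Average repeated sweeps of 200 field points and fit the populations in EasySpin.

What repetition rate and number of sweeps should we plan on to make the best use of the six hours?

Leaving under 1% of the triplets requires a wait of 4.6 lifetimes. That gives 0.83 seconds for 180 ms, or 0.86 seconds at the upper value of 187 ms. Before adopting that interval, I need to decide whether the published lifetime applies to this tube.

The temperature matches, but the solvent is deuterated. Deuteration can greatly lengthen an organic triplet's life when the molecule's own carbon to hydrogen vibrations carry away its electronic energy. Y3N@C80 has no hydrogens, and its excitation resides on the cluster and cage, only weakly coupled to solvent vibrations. But is that coupling weak compared with the other ways this triplet can decay? The total rate is only 5.6 per second, and rates add. If the solvent's hydrogen vibrations supply just 1 per second and deuteration removes most of that, the lifetime rises to about 220 ms, well outside the quoted error. A wait of 0.86 seconds would then leave 2% of the triplets, twice the limit. I cannot tell how large the solvent's share is, but a very small rate would be enough to matter.

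I would therefore spend the first 15 minutes measuring the lifetime in this tube, recording the echo against delay with flashes three seconds apart and fitting the slow tail after the spin polarization has relaxed. That uses no extra fullerene.

For scheduling, I would allow for a lifetime of 250 ms and plan on 0.85 Hz. Each sweep then takes just under four minutes, giving about 88 sweeps in the remaining time. The final interval should be 4.7 times the measured lifetime.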